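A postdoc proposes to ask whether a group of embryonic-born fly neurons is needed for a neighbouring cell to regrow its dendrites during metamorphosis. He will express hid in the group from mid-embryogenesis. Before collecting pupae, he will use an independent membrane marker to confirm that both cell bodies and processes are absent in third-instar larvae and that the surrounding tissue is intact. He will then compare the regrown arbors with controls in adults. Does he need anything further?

His single check is sufficient. Trouble arises when loss is verified only after the process under study, as with pupal T4 neurons, whose dendritic signal lingers for days under hid yet is nearly gone in adults. Here the verification comes before regrowth begins, covers the processes, and uses a marker independent of the killing driver. However slowly the neurons disappeared, material already absent in larvae cannot linger into metamorphosis. A pupal time course of their loss is unnecessary, and he should proceed as planned once the larval check confirms absence.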